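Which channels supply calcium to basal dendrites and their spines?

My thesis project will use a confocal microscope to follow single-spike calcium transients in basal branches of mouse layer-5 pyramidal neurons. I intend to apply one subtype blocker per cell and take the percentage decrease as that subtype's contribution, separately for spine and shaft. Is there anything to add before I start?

A spike-evoked calcium transient depends on both the available channels and the voltage waveform that opens them, and a blocker can change both. Your calculation assumes it changes only the first.

In the proximal apical dendrites of these neurons in young mice, N-type block removes BK potassium channel activation, broadens the spike and boosts calcium by around a quarter. Your formula would give a negative contribution for a channel that really admits calcium. Joint application of the T-type blockers ML218 and NNC 55-0396 removes about a third of the signal but also lowers the spike, leaving the true T-type share unknown. Labs differ in what they find in other cells and locations, so check your basal branches directly.

1. Measure voltage where you measure calcium. One workable approach is to load 0.2 mg/mL JPW1114 for 30 minutes, repatch without dye and image at 20 kHz, which may require a fast camera. Average four trials per condition and pool peak-aligned traces across cells.
2. Compare height and width before and after each blocker, with vehicle as a control. This is the step that matters most, because a stable spike supports subtraction and a changed one undermines it.
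3. If calcium goes up, or the spike broadens within 0.5 ms after its peak, apply 1 μM iberiotoxin locally to block BK. Then add the calcium blocker and compare with iberiotoxin alone. Run this for 1 μM ω-conotoxin-GVIA even if its first result was flat or downward, since BK coupling could mask some of the N-type reduction.
4. Read a drop as influx during an already widened spike, which need not equal the normal contribution. If the rise survives, look for another cause. Neither outcome settles the T-type question.

For both spine and shaft, quote an approximate share only when a selective drug reduces calcium and preserves the local spike. Wherever you cannot show that, put unranked drug-sensitive fractions in your thesis.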